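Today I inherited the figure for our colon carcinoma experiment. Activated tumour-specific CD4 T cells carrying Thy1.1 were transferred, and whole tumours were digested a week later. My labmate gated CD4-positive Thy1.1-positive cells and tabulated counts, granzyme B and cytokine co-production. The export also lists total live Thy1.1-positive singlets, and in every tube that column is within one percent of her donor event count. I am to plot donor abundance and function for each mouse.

The first thing to do is compare her gated count with the count based on Thy1.1 alone, and the export already lets me. They agree within one percent throughout, so essentially every donor is inside her gate.

I look at this because activated donors in an antigen-bearing tumour can be substantially CD4-negative after a week. When that happens, a CD4 gate drops cells rich in granzyme and relatively poor at making IFN-γ and TNF-α together. Counts and cytotoxicity come out low, and polyfunctionality comes out high.

These were whole digests, so any such cells would have appeared in the Thy1.1 total. With a CD4-negative fraction, f, of at most 0.01, dividing by (1 − f) would move the counts by about one percent at most. No functional frequency could shift by more than one percentage point.

I will use her table as it stands. Each mouse gets one point for donor number, granzyme B frequency and cytokine co-production, with unstimulated background subtracted from the cytokines. The legend will give her gating sequence.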